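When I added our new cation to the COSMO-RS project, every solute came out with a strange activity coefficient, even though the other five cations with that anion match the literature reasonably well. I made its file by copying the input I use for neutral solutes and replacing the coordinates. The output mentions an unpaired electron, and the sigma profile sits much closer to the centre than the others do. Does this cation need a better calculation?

It most likely needs the same calculation with the right charge. Your neutral template probably left the total charge at zero, so the program added an electron and treated the cation as a neutral radical. That explains both the unpaired electron and the central sigma profile, and a higher level of theory would not fix it.

To confirm, look at the total screening charge in the COSMO file. It should be close to -1 for a singly charged cation, because it is opposite in sign to the molecular charge. A value near zero means you calculated a neutral species.

Copy the input from one of your five working cations, insert the new coordinates, and check that the charge is +1 and the multiplicity is 1. Keep the same functional, basis set and cavity settings so that it matches your parameter file. Run it in a clean directory to avoid reusing the old orbitals or occupations. Reoptimize from your original geometry, since the extra electron may have distorted the structure, and repeat this for every conformer.

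If the charge was already +1, check for a missing or extra hydrogen, which would also give an odd electron count. Compare the atom count with the expected formula and inspect the structure in a viewer. If both are right, look for an open-shell setting left in the input.

The new output should show no unpaired electrons, and the profile should shift towards negative sigma like the others, although long alkyl chains will still give a large peak near the centre. Replace the old file in the project, including any database copy, and discard the results made with it. Then test two or three solutes, such as an alkane, toluene and an alcohol, against a related liquid before rerunning the full set. Keeping separate templates for cations, anions and neutrals will stop this happening again.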